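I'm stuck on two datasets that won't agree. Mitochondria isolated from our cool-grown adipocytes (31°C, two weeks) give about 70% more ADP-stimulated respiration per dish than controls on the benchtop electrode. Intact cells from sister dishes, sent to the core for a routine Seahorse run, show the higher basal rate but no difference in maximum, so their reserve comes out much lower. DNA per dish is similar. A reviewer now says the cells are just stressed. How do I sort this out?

My best bet is assay temperature. Routine Seahorse runs are at 37°C, and warming cool-adapted adipocytes can hide a higher maximum, apparently by pushing them close to their ceiling while controls speed up too. Higher basal with an unchanged maximum automatically shrinks reserve, so that alone doesn't show stress.

I'd check these in order:

- Warming masked the gain. Confirm the run temperature, then assay both groups side by side at 31°C and at 37°C, equilibrating for about 90 minutes without CO2. Ask the core ahead about cooling. A higher maximum only at 31°C would reconcile your datasets.
- FCCP or fuel was limiting, since intact cells lack the saturating substrate that isolated mitochondria get. Titrate 0.5 to 4 µM FCCP in each condition, with and without oligomycin, in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
- The wells ran short of oxygen. Look for deep dips in the raw O2 traces, and shorten measurements if so.
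- Mitochondrial recovery differed. Compare citrate synthase in homogenates and pellets.

For a quick independent check, permeabilize sister cells with digitonin and measure ADP-stimulated respiration per DNA on your electrode, matching your isolation assay's substrates and temperature and including fatty-acid-free BSA. If the gain persists, the capacity is real. If it disappears, suspect the isolation.

For the reviewer, add the 31°C comparison, LDH release, ATP/ADP ratio and the oligomycin response already in your data. Normal viability and ATP/ADP, with extra respiration that is ATP-linked, would argue for adaptation.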